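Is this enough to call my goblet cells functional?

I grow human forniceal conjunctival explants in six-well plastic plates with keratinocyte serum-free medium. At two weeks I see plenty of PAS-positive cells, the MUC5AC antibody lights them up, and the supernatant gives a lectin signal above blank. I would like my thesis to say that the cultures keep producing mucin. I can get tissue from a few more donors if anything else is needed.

Best answer: Conjunctival outgrowths can remain stainable and keep releasing mucin after MUC5AC mRNA has become undetectable and the full-size protein has nearly disappeared. Old stores could explain everything you see. With your medium on plastic, expect production to fail.

Most importantly, give each new donor a baseline, because much of the loss happens within a week.

1. Isolate epithelium with dispase on day 0 and freeze RNA and protein. Collect sister outgrowths on days 7 and 14, leaving out the explants.

2. Run MUC5AC RT-qPCR with several references that are stable across fresh and cultured cells, such as CYC1, ATP5B, RPL13A and TOP1. ΔCq is target Cq minus mean reference Cq. At efficiencies near 100%, the fraction retained is 2^−(ΔCq of culture − ΔCq of day 0). Believe a negative only when the references and day-0 target amplify.

3. Assay lysate and supernatant separately by UEA-1 enzyme-linked lectin assay, using equal collection intervals and dividing by total cell protein. Compare day 14 with day 7. Don't rely on the secreted-to-stored ratio, since both can fall. The lectin also binds more than MUC5AC.

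4. Blot reduced lysates for MUC5AC from a 3–8% Tris-acetate gel, quantifying the smear around 500 kDa and above per microgram loaded. Bands at 100–200 kDa can linger, as can MUC2 and MUC6, so they are poor substitutes.

5. As supporting evidence, count round and elongated MUC5AC-positive cells separately, and add CK13 and MUC1. Elongated cells with these squamous markers might be losing goblet identity, though that is unproven.

Claim production only if transcript stays quantifiable, the smear stays clear, and both hold up alongside storage and secretion through week two. Check against day 0 too. Evidence is limited and cutoffs are unvalidated, so derive allowable declines from sister-well variation and minimum levels from pilot donors. A failure won't tell you whether goblet cells shut down or were overgrown.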